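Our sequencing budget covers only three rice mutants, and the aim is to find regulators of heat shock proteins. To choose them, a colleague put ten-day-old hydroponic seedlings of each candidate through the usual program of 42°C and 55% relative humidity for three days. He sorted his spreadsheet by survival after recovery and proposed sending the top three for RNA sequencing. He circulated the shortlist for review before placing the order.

Ordering from this ranking could spend the whole budget on mutants with fewer or tighter stomata. Meanwhile, a line with an excellent heat shock response could be discarded because it dried out. During prolonged heat, rice shoots can lose a fatal amount of water with their roots fully immersed, so his ranking may partly measure water retention.

He can gauge the demand from the air's vapor pressure deficit, 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100). With T at 42°C and RH at 55%, it is about 3.7 kPa, over twice the value at 28°C and the same humidity.

Before choosing, he should rescreen the candidates and their parent in both the original air and nearly saturated air. The latter sacrifices evaporative cooling but is likely to leave more plants alive by curbing water loss. He should try exposures around three and four days to find one that separates lines, keep the reservoirs topped up, and complete three independent repeats of about 50 seedlings per line and humidity. Survival is scored about ten days after heating.

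Extra seedlings should supply stomatal density, conductance and a water content series lasting 36 hours or longer, because differences can take a day to emerge. Relative water content is 100 × (fresh mass − dry mass)/(turgid mass − dry mass), with turgid mass taken after soaking overnight. Leaf and solution temperature records provide a check, since greater drying and mortality without hotter leaves point to dehydration.

The best sequencing candidates are those that still beat the parent near saturation. He should check their heat shock protein induction within the first 30 minutes of heating. Lines whose lead collapses are better suited to a project on water loss. The humidity response has been characterized in very little rice material, so only the rescreen will show how much his shortlist changes.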